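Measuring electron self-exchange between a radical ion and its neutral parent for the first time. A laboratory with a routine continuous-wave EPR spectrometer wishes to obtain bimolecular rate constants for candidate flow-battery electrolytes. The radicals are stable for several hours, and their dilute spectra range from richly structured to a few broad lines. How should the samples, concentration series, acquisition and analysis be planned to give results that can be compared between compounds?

I would hold the radical concentration fixed, add increasing amounts of neutral parent, and fit each series with one exchange model. Use the same solvent, supporting salt, counterion and temperature throughout, for example acetonitrile with 0.1 M tetrabutylammonium hexafluorophosphate at 298 K, since ion pairing and viscosity both affect the rate.

Prepare one radical stock at 0.1 to 0.5 mM by bulk electrolysis, or with a clean chemical redox agent, and check that further dilution does not sharpen the lines. Seal samples oxygen-free in identical capillaries of about 1 mm bore. Scout with 0, 1, 10 and 100 mM parent, then choose six to eight concentrations where the shape changes most, counting any unconverted parent. At 10⁹ M⁻¹ s⁻¹, 10 mM adds roughly 0.06 mT of width.

Keep modulation below a third of the narrowest linewidth, and check for saturation, starting near 0.5 mW. Include the full wings, aim for signal-to-noise above 100, randomise the order and repeat the first sample last to detect decay.

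Fit the parent-free spectrum for couplings and intrinsic width, then fix these and simulate the series with intermolecular exchange. The slope of exchange frequency against parent concentration is the rate constant. Richly structured spectra are most informative during initial broadening, where the extra peak-to-peak Lorentzian width in mT, multiplied by 1.52 × 10⁸ and divided by the parent molarity and by one minus that line's fractional intensity, gives a quick check. Broad spectra often do better at high concentration, where the collapsed line narrows, although you need the hyperfine second moment and must allow for viscosity. If nothing changes up to the solubility limit, report an upper bound and try NMR line broadening.

Run a published couple such as TCNE and its anion first, under the literature conditions. Take uncertainties from independently prepared series, and report both observed and diffusion-corrected constants, because values approaching 10¹⁰ M⁻¹ s⁻¹ mostly reflect transport.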